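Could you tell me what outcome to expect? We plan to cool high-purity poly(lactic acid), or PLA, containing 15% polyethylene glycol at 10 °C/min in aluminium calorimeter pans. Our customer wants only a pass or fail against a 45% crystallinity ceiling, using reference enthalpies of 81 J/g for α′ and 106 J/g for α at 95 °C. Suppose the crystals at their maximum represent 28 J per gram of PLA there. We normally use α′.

You are borrowing a pure polymer's crystal assignment for a blend, which matters whenever the wrong assignment could change a decision. Such blends can form α below 100 °C, and an exotherm before melting may merely reflect α′ acquired on reheating. Anyone reporting a percentage needs to assign those steps separately, or risk a figure about 30% too high.

Your question, though, concerns an upper limit, and α′ gives the larger possible answer. Dividing 28 by 81 gives about 35%, while dividing by 106 gives about 26%. Any mixture lies between them. Your sample may well be α, but that only widens its margin. Run your normal calculation and expect a pass.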